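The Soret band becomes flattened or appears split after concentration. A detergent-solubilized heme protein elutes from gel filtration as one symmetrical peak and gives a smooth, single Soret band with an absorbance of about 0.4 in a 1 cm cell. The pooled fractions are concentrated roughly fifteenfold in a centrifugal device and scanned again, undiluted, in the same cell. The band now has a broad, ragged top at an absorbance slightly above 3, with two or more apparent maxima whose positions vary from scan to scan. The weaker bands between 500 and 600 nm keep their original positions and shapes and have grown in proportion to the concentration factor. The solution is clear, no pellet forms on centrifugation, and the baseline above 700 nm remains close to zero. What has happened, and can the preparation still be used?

The Soret band has exceeded the spectrophotometer's range, and the preparation is almost certainly fine to use. Fifteenfold concentration should give an absorbance near 6. So little light reaches the detector that stray light caps the reading near 3, and noise creates the wandering maxima. The unchanged visible bands and flat baseline argue against heme damage or aggregation.

Dilute a small aliquot fifteenfold in the same detergent-containing buffer and rescan. A smooth Soret band near 0.4 should return. Alternatively, use a 1 mm cell, which should read about 0.6 and lets you recover the sample undiluted. Calculate concentration and purity ratios from that scan, keeping readings below about 1.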